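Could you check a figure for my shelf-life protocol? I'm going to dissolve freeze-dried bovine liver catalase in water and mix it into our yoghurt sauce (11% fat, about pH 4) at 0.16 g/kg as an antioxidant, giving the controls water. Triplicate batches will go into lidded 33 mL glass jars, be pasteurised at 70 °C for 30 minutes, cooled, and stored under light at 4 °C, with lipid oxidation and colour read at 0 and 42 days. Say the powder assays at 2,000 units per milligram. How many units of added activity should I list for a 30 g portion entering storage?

Let's start with the arithmetic. At 0.16 g/kg, a 30 g portion receives 4.8 mg of powder, or 9,600 units. Now imagine we reach day 42 with tidy triplicates and well-behaved water controls, and conclude that catalase doesn't protect the sauce. What could those controls have missed? They can't tell us whether any working enzyme reached the fridge.

Working backwards, we come to pasteurisation. If we were adding a small antioxidant such as a polyphenol, we might expect only a partial loss. Catalase, though, needs an intact, folded tetramer holding its haem groups. The bovine liver enzyme loses activity quickly at around 55 to 60 °C even near neutrality, and pH 4 destabilises it further. Could the fat, milk protein or slow warming of the jars rescue it? To keep even a tenth of the activity, we would need a half-life of about nine minutes at 70 °C, whereas a rough expectation in this acid sauce is a minute or less. Small jars offer little thermal shelter, and cooling won't usefully refold the enzyme.

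We should also ask what remains. Denatured catalase leaves exposed haem, which can promote lipid oxidation. At roughly a few micromolar at most, its effect is uncertain, but a difference from the water controls could not be credited to catalase activity.

So we should list effectively zero active units entering storage, and record the dose as "9,600 units per 30 g added before pasteurisation, expected to be inactivated". To test active catalase, we should add a sterile-filtered solution aseptically after cooling and include a heat-inactivated enzyme control. Because pH 4 will also reduce its activity and lifetime, we should assay the sauce just after mixing and during the first days of storage, and list the measured value.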